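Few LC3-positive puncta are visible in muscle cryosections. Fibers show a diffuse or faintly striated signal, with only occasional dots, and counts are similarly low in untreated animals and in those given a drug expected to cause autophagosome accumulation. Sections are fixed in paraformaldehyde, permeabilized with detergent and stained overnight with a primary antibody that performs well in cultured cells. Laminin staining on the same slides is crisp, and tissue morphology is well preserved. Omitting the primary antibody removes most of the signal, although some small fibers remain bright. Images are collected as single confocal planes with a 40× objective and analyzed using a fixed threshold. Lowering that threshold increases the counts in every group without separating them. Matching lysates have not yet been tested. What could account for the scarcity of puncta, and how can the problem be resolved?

Most likely, soluble LC3-I is masking small puncta, or detergent is stripping membrane-bound LC3-II. However, the drug may also have failed, so blot the matching lysates first. A clear rise in LC3-II points to staining or imaging, whereas no rise points to treatment.

1. If LC3-II rises, compare preparations on adjacent sections. Try methanol at −20°C for 10 minutes, or 4% paraformaldehyde for 10 minutes followed by 0.05% saponin instead of Triton. Titrate the antibody to reduce diffuse signal.
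2. If it doesn't, use a stronger positive control, such as colchicine at 0.4 mg/kg/day for two days in mice. Chloroquine is inconsistent in muscle, and few puncta are normal in fed, untreated animals. Colchicine usually works in fed mice, but not in every lab, so confirm by blot. If it fails, add an approved fast during treatment to induce autophagy. Don't raise the dose, since 0.6 mg/kg can be lethal.
3. Single planes at 40× miss small vesicles. Collect stacks at 0.3 µm steps with a 63× oil objective, including the fiber periphery. Subtract local background and count spots per fiber area, blinded, since lowering the threshold is probably adding noise.
4. The small bright fibers probably reflect mitochondrial autofluorescence, or endogenous IgG if you use an anti-mouse secondary. An unstained section distinguishes these. Use a rabbit primary with a far-red secondary.

Costaining for p62 helps identify real puncta. If they remain scarce despite a positive blot, try an LC3 antibody validated in knockout tissue, or use immunoblotting as the main readout.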